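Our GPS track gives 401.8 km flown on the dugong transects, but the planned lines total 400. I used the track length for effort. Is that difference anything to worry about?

No, that's only 0.45%, which is what you'd expect from slight wandering off the line and GPS noise. Track length is the right measure of effort, provided it covers only time spent surveying. Using 400 km would change density by the same 0.45%, far less than the sampling error of a dugong survey, so keep 401.8 km and carry on.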